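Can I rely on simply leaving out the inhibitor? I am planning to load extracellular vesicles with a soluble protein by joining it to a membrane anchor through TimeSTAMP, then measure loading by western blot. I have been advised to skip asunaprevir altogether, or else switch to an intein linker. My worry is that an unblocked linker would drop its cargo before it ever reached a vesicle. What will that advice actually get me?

Yes, omitting the drug gives free cargo in the system where this is established, CD63-TimeSTAMP-Cre in Expi293F cells. Expect a mixture of free Cre and uncut fusion. Early cutting does not prevent loading, probably because some fusion is sorted before the linker acts. Cre expressed without an anchor is undetectable in those vesicles.

Blocking and then washing is the plan that loses the batch. Those vesicles contain almost no free Cre, and three days at room temperature or 37 °C will not change that. Drug-free vesicles gain nothing from incubation either.

The intein advice is also sound. With CD63 and Cre, the Synechocystis DnaB mini-intein carrying C1A and S155D loads more fusion and more free protein than TimeSTAMP. Its cleavage is still partial and goes no further after isolation.

For that anchor, cargo and cell line, then, use the intein if you can reclone. If you cannot, keep asunaprevir out from transfection through purification, collect at around 48 hours and skip any maturation step.

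If your anchor, cargo, cells or NS3 variant differ, settle the choice on a small scale:

1. Produce one batch without asunaprevir and one with 3 µM, along with a control expressing unanchored cargo.
2. Purify the vesicles and measure their concentration.
3. Take samples before and after 24 hours at 37 °C, and blot the same number of particles in every lane.
4. Confirm that the cargo is inside by showing that added protease digests it only when detergent is included.
5. Rank the conditions by free cargo per particle, leaving the full-length band out of the score.

Scale up with the drug only if that batch comes first, and otherwise go without it. If warming increases the free band, add it to your protocol, and if it does not, use the vesicles as isolated.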